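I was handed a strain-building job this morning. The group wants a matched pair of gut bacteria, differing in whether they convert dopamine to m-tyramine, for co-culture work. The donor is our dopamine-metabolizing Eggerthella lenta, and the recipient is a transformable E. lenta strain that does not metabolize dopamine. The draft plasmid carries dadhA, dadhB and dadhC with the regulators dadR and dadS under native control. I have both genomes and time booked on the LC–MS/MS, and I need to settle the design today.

My one question is whether subunits plus regulators will be enough. They are not enough when this enzyme goes into Gordonibacter. There I would take the whole co-induced cluster, because activity depends on dadhD–H, and nobody choosing by annotation would think to keep the helicase-domain or hypothetical gene.

My recipient, though, is Eggerthella. This small insert works in a nonmetabolizing Eggerthella background, presumably because the cell supplies the remaining partners. I have no reason to enlarge the plasmid, so I will build it as drafted.

First, I will amplify the three structural genes and both regulators from the donor, keeping their native promoters so that dopamine still switches on expression. I will assemble them in our shuttle vector and sequence the finished plasmid.

Second, I will transform the recipient with that plasmid and, separately, with the empty vector. After I confirm the colonies by PCR, those two strains will be the matched pair, and both can grow under the same selection.

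Third, I will grow independent colonies of each anaerobically, with and without dopamine. The donor will serve as my positive control. Sterile medium containing dopamine will show how much substrate disappears without any cells.

Fourth, I will measure dopamine and m-tyramine by LC–MS/MS against standards, and record culture density so that I do not mistake poor growth for poor conversion. I will count the job as done when m-tyramine formation depends on both the insert and added dopamine. A protein band would not answer that question.

The idea that the recipient provides the partners is an inference, and I cannot vouch for every Eggerthella strain, but this routine assay checks ours directly. The five-gene design stands, and I will order its primers this afternoon.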